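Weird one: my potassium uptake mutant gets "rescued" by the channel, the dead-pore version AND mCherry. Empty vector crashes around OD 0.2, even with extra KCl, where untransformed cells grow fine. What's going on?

My best bet is that your empty vector harms the cells and any insert relieves that, which looks like rescue. Potassium starvation wouldn't explain a crash in KCl that supports untransformed cells.

If this is E. coli, an early crash suggests lysis by an unnoticed prophage such as phi80. In some hosts, an intact cloning site can promote that lysis, though why is unclear. Spot tenfold dilutions of filtered supernatant from the crash on a sensitive strain such as MG1655, alongside supernatants from mCherry and untransformed cultures. Don't use your mutant as the lawn, since a prophage would make it immune. Far more plaques with empty vector would support this cause.

An empty vector can also express a toxic leader, tag or polylinker peptide, so check the map for a reading frame, or a leftover counterselection cassette, that your inserts replace. The next possibility is a bad plasmid prep or clone, including a wrong resistance marker, since your untransformed cells presumably grow without selection. Whole-plasmid sequencing and fresh transformants should settle that.

Retransform and grow three colonies each of empty vector and mCherry in high KCl, with and without inducer if the promoter is inducible. Read OD about every six minutes, since regrowth can hide a dip. A crash only on induction points to a toxic product, a crash regardless points to a prophage, the backbone, prep or leaky expression, and no crash implicates the old clone. If it persists, use mCherry as your negative control, once it matches untransformed growth. With a prophage, excising any FRT-flanked resistance cassettes from the host may also help.

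You haven't yet shown that the channel works, because growth with mCherry suggests your low-potassium condition isn't selective. Wash cells twice in potassium-free medium and compare all three constructs at roughly 0.1, 1, 3, 10, 30 and 100 mM KCl, alongside the untransformed mutant without selection. If the mutant grows at the bottom of that range, check the strain and look for potassium from phosphate salts, yeast extract or KOH. If only the old transformants do, suspect suppressors, and keep new ones in high KCl until the assay.

Real rescue means the channel supports growth at a concentration where both mCherry and the dead pore fail. The dead pore is your best comparison, provided a blot shows similar expression.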